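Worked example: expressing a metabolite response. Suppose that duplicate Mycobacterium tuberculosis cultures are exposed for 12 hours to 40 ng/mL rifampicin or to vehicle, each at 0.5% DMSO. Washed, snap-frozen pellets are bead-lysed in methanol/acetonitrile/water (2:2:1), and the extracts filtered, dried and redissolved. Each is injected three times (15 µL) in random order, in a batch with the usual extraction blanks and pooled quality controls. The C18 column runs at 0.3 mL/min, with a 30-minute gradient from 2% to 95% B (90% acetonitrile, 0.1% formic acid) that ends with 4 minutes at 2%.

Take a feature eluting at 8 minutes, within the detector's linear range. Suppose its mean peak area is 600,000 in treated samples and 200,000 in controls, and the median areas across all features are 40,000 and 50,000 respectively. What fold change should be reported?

The raw ratio is 600,000 divided by 200,000, or 3.0, but peak area reflects the amount of material extracted as well as its composition. The median feature is 20% lower in treated samples, so the question is whether that represents a loading difference that should be corrected.

Median scaling suits broadly similar extracts in which most features are unchanged, or rises and falls roughly balance. Rifampicin inhibits transcription and could, in principle, lower most metabolite pools. For the raw ratio to be the right one, however, essentially the whole 20% drop would have to be depletion per cell, with equal biomass recovered. M. tuberculosis doubles in roughly a day, so controls would grow about 1.4-fold in 12 hours. Partial growth inhibition, together with ordinary variation in pellet recovery and lysis, readily accounts for a ratio of 0.8. A brief exposure at this modest concentration gives little reason to expect wholesale metabolic collapse, and the same organism and extraction are used on both sides. Median scaling is reasonable here.

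The short re-equilibration also deserves consideration. Four minutes at 0.3 mL/min supplies 1.2 mL, roughly five void volumes for a typical 2.1 by 100 mm column. Any incomplete equilibration would chiefly disturb the earliest peaks. It would have to change this 8-minute peak differently between groups to bias the ratio, which is unlikely with randomised injections, and instability would show in the pooled controls.

The normalised abundance is therefore 600,000/40,000 = 15 in treated samples and 200,000/50,000 = 4 in controls. The value to report is a 3.75-fold increase with rifampicin after median normalisation, equivalent to a log2 fold change of about 1.91. It describes abundance relative to the typical feature in the extract, based on two cultures per condition.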